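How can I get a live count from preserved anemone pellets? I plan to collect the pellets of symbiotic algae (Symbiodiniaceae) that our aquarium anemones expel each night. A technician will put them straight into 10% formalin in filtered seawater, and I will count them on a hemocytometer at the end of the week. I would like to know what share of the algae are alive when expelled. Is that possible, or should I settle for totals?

You can get more than totals, which lump living and dead cells together. Although formalin kills everything, trypan blue still separates Symbiodiniaceae afterward: those alive at fixation remain golden-brown, and those already dead go blue.

Disperse the pellets and stain for five minutes with 0.16% dye. Run healthy and heat-killed symbionts alongside, fixed and stored the same way. Recognize the cells by shape, then calculate brown/(brown + blue). Showing that they can grow would take unfixed pellets. For your question, stain the preserved ones and report that ratio as the estimated share alive at fixation.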